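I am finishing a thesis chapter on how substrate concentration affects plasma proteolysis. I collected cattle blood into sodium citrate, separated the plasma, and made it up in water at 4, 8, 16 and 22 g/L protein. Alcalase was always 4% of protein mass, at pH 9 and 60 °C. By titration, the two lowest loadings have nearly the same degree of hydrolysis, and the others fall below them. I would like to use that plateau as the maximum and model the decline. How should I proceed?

Your enzyme and the plasma's small solutes were scaled together, so every vessel had the same solute burden per unit of Alcalase. Two dilute runs can therefore agree while both are about a third too low. The decline may also disappear once those solutes are gone.

Before modelling, establish a proper baseline:

1. Keep an untreated portion, and dialyse the rest cold through a membrane of roughly 14 kDa cutoff. Renew the distilled water until it remains around 1 µS/cm.
2. Redetermine protein, as the volume will have shifted, and recalculate loadings and doses.
3. Run both materials at 4 and 22 g/L at least.
4. Compute percentage hydrolysis as 100 × base volume (mL) × normality / (protein in grams × 0.992 × 8.3), and cross-check by assaying free amino groups.

Report the gap as the effect of dialysis, and model only a decline that survives it. The size of the gap is not well established across plasma sources. The responsible solutes are also unknown, so name citrate only if adding it back restores the suppression.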